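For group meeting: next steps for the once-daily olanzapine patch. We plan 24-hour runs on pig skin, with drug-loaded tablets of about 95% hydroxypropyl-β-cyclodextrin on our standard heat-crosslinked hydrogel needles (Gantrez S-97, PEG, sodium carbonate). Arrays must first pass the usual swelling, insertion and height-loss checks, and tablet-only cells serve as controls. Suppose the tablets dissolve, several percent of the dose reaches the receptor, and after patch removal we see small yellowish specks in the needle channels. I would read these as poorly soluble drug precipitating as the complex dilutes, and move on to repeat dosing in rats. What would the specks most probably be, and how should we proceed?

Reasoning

Olanzapine is yellow and poorly soluble, so precipitation is tempting, but the colour only suggests that drug is present. Would dilution actually precipitate it? For a mainly one-to-one complex, drug and cyclodextrin are diluted together and the free drug concentration falls, so dilution alone should not cause supersaturation. A pH shift or separation from the cyclodextrin could, although I might then expect deposits within the gel too.

What else could sit in a needle channel? The needle itself could. Gantrez is a polyacid and olanzapine is a weak base, so the gel should take up drug and turn yellow. A detached tip would look just like these specks.

These needles normally come out intact, so I need a reason for them to break. This tablet dissolves into a very concentrated cyclodextrin solution, which can compete for water and enter the network, plausibly changing its swelling and toughness. Sodium carbonate already reduces crosslinking, giving a highly swollen, weaker gel. After 24 hours, tips might tear off during removal. The insertion and height-loss checks use dry arrays, and ordinary swelling tests omit the tablet, so none examines that state. Tablet-only cells have no needles or channels, and drug reaching the receptor says nothing about whether the needles came back out.

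I therefore think the specks are most probably drug-stained hydrogel fragments, though I hold that with moderate confidence and am less sure of the mechanism. The distinction matters because crosslinked polymer will not simply dissolve, and daily patches could accumulate it in skin.

I would postpone the rats and repeat the 24-hour skin run with drug-loaded tablets, drug-free cyclodextrin tablets and arrays alone. I would inspect the removed arrays for missing tips, then put recovered specks in a solvent for olanzapine, where crystals should dissolve and gel should persist. If tips are being lost, the reservoir or hydrogel needs reformulating before repeat dosing.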